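An enzymologist who deletes a loop and loses activity naturally assumes that the loop was essential. Yet in one DNA-copying enzyme, the customary deletion also takes a hinge residue that touches the DNA. Restore that residue and activity returns, with the rest still missing.

A microbiologist might likewise assume that, if starved Zymomonas bacteria lacking ATP synthase's catalytic part make no ATP after an acid pulse, the synthase explains the whole normal response. But for unknown reasons, the mutant also makes ATP poorly by other routes. In both cases, one intervention brings two losses, and the intended one takes all the blame.

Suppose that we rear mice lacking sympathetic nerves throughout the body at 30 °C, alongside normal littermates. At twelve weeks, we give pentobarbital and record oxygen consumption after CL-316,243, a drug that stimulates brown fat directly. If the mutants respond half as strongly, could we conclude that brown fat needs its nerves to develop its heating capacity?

This intervention also reaches beyond its target, inviting the same misplaced blame. The nerves to fat correspond to the loop, and those serving the circulation to the hinge. Stimulated fat needs extra oxygen, pentobarbital depresses the heart and lungs, and these mice probably cannot compensate. They can show a large deficit with intrinsically normal brown fat, so the conclusion would not follow.

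Nerves are harder to restore than a residue, but the anesthetic can be omitted. Measure the mice awake at 33 °C, allowing 90 minutes of acclimation and injecting saline first to gauge the handling response. Once they settle, give the drug at 1 mg/kg subcutaneously and record for three hours. Before blaming brown fat for any remaining gap, measure respiration in its freshly isolated cells.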